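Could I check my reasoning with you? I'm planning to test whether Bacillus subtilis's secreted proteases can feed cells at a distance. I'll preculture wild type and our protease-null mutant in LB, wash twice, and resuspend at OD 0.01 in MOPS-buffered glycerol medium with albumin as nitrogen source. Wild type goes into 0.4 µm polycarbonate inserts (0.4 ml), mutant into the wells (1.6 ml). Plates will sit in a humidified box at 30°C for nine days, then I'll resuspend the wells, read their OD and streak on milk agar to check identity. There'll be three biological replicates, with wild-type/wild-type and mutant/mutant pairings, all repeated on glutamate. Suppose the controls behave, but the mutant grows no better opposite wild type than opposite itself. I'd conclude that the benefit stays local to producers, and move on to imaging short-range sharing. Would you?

For the mutant's failure to show that the benefit stays local, the wild type across the membrane must have grown and digested albumin. Several things could produce the same result without local retention.

The membrane is an unlikely obstacle, since 0.4 µm pores readily pass proteases and peptides, albumin should occupy most binding sites, and nine days allows diffusion over several millimetres. Nitrogen carried over from LB should be slight after two washes and dilution. Wild-type cells crossing the membrane would tend to create a false positive, which milk agar would expose. Lysis before the final reading is more plausible, because protease-deficient Bacillus lyses readily, but a well-behaved mutant on glutamate at day nine would offer reasonable reassurance.

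The more serious gap is that only the wells are measured. Growth on albumin depends on density, because cells need nitrogen to make protease and protease to obtain nitrogen. The wild-type/wild-type control starts with producers throughout all 2 ml, whereas the test has them in only 0.4 ml, giving one fifth as many. Their enzymes and peptides can escape into the well, where four times as many mutant cells consume the products without contributing. The wild type could therefore fail to establish in precisely this pairing while every control behaves. Glutamate would not reveal this, since it removes the need for proteolysis. Extensive sharing that starves the producers would then give the same well readings as a benefit kept close to them.

The local-benefit conclusion therefore carries a substantial risk of being backwards. That ambiguity is clear, although how often the producers would stall is uncertain, and results differ between systems, with some mixtures growing as well as pure producers or better. One addition is warranted before moving to imaging: resuspend and read the inserts too, comparing wild type opposite mutant with wild type opposite itself. If the producers grow well while the mutant gains nothing, a mostly local benefit is a reasonable reading. If they barely grow, the experiment has not tested whether an established producer population can feed distant cells.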